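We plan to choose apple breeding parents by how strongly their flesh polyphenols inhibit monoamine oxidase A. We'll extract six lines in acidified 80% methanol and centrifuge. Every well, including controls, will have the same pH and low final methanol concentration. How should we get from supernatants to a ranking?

Most people would worry about solvent harming the enzyme, but your matched wells cover that. My concern is ranking one ingredient by a readout that responds to the entire sample, since other contributors can lift a weak candidate. In gland RNA sequencing, reads pile up for unknown reasons on some genes' noncoding tails, putting barely produced peptides near the top.

Your extra contributor is likely to be thaumatin-like protein. It persists in clarified apple extracts, and the isolated protein fraction inhibits your enzyme. Its variation among lines is unknown, but you could end up selecting a parent for its protein.

For each line, run extract from 20–35 mg of flesh on reducing 15% SDS-PAGE and look for a Coomassie band near 33 kDa. Separate the protein by non-denaturing gel filtration, continuing beyond one column volume to recover polyphenols. Verify that those pools have lost the band, remeasure their phenolics, and rank the lines on the pools' potency.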